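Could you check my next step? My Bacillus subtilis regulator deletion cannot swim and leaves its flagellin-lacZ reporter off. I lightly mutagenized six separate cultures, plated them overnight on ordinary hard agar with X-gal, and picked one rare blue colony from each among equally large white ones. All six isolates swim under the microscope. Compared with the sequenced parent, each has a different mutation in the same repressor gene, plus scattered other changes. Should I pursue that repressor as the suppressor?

Yes, pursue it. Repeated hits can mislead when isolation rewards something that also benefits normal cells, as days of outward spreading in soft agar do. Then you need to sequence wild type taken through the same selection. You picked by color among colonies that grew equally well, so there was no race to enrich generally faster swimmers, and that control would add little. Six independent alleles make the repressor your leading candidate. Rebuild one in the unmutagenized deletion strain, restore the normal gene in one isolate, and check that flagellin expression and swimming follow the allele.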